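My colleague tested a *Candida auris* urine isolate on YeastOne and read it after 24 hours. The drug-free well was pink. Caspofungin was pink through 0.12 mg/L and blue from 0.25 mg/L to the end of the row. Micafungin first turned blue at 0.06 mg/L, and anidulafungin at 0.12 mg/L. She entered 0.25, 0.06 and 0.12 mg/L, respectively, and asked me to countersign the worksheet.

A hasty rereading by growth would replace a valid MIC with a more subjective one. Judging about 50% growth reduction against the control is useful when the whole caspofungin row stays pink, as can happen when inhibited wild-type cells keep metabolizing the dye. Her row turns blue and stays blue, so the ordinary endpoint of 0.25 mg/L stands. She also correctly read micafungin and anidulafungin by color, and neither exceeds the 0.25 mg/L screening value for a suspected *FKS1* mutation. I would countersign the worksheet as written.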